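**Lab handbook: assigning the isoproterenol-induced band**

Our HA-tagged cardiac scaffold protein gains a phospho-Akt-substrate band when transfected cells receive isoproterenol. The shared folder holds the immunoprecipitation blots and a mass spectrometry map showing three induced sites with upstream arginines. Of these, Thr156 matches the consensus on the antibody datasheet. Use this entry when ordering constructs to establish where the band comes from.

1. Count all three sites as candidates, because this antibody can bind PKA-type sites lacking the −5 arginine.
2. Order single, double and triple alanine mutants together, because T156A alone will probably leave a band.
3. Run each beside wild type, with and without isoproterenol, and divide phospho-signal by HA signal. This separates induction from differences in recovery.
4. Find the combination that reduces induction to background, since that implicates the set. Measure each mutant's loss directly, because the evidence for overlapping recognition is only qualitative and motif fit cannot supply proportions.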